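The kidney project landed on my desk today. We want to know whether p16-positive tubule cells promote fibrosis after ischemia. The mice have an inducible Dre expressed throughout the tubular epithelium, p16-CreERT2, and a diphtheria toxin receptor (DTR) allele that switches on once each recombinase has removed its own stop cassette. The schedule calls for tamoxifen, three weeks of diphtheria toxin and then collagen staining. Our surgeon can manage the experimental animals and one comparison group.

That group should be littermates with tubular Dre and DTR but no Cre, given the same surgery, tamoxifen and toxin. My reasoning is that Dre leaves most tubule cells just one stop away from receptor expression. Even rare read-through in so many cells could cause repeated killing and fibrosis. Dropping Dre, tamoxifen or toxin would remove that background from the controls, so neutral ablation could look harmful.

This concern rests on limited liver observations, so I will check uninjured, tamoxifen-treated Dre; DTR kidneys with and without toxin. I will also report the unmatched p16 knock-in.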